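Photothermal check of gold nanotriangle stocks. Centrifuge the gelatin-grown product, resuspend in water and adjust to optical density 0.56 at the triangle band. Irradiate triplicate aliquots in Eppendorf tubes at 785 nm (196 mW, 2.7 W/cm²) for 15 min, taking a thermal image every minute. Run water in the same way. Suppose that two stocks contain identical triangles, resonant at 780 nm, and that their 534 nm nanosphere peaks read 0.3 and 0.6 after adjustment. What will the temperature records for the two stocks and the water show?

The question is whether the extra spheres absorb appreciably at 785 nm. Dispersed gold spheres retain only a few percent of their peak extinction there, so an extra 0.3 at 534 nm adds roughly 0.01 against a total of 0.56. Because you match the stocks at the triangle band, even that mostly replaces a little triangle absorption. Aggregated spheres could absorb much more in the near infrared, but gelatin protects against aggregation, and it would show as a broadened spectrum.

Both stocks therefore intercept nearly the same power, about 70% of the beam over a 1 cm path, and identical triangles convert the same share of it into heat. Water absorbs only a few percent over that distance.

With equal volumes and tube positions, you should see two practically overlapping curves, rising quickly over the first few minutes and approaching a plateau by about 10–15 minutes. As a rough estimate, expect a rise of 10–20 °C, depending on volume and heat loss, while water warms by about a degree or less. Doubling the sphere peak will not noticeably increase the heating, although that stock will give less heat per milligram of gold.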